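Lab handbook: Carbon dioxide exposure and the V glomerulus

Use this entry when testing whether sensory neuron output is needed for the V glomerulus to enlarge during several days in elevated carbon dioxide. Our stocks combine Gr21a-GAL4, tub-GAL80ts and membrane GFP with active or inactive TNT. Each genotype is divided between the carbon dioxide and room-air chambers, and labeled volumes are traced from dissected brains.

Your first instinct may be to put fresh adults at 30°C for a week. That risks toxin damage to axons, which can mask enlargement and which inactive controls cannot distinguish from silencing.

1. Maintain cultures at 17°C until adults are about eight days old, because older flies tolerate TNT better. This sacrifices access to very early plasticity.
2. Set both chambers to 27.5°C, because extra warmth means extra toxin.
3. Induce and expose both genotypes together for about four days, then dissect. Longer runs need validating.
4. Grade coded stacks for beading, fragmentation and axon loss before tracing, since injury can distort volume. If you find any, start older, run cooler or stop sooner.
5. Check projection neuron responses to carbon dioxide, since low expression may spare transmission. Use the weakest induction that blocks them.
6. Divide volumes by their own genotype's room-air median to isolate growth. Use raw values for baseline comparisons.

Pilot each new stock, because these settings have been tried in just one receptor class and may leave residual damage.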